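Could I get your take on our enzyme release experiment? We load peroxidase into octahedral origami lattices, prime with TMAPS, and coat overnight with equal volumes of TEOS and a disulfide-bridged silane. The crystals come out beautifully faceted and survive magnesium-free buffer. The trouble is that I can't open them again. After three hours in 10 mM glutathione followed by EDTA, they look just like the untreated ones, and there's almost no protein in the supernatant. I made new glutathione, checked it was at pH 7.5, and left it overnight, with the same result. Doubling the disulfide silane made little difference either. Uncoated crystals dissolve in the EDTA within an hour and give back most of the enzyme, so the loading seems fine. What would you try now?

I'd leave out the TEOS entirely. Most likely you have a continuous ordinary silica network that holds even when the disulfides are cut. The bridged silane is bulky and dissolves poorly in water, so even a minor share of TEOS may build the shell first, which would explain why doubling did little. Alternatively, the coat is too thick or hydrophobic for glutathione to enter, or it opens but the enzyme stays stuck in the remnants.

First, treat existing crystals overnight with 50 mM DTT at pH 8 and 37 °C, then add EDTA and pipette firmly, with a buffer-only control. If they open, the bridges are there and a thinner coat should help. If not, wash thoroughly and add Ellman's reagent, using the last wash as a blank. Strong colour means the bridges broke but silica still holds, while little colour means they are absent or buried.

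For the next coating, keep TMAPS constant and use plenty of bridged silane to offset its slower growth. If yours is the usual triethoxysilylpropyl disulfide, add about 1.9 µL undiluted per 40 µL of primed crystals (30 nM monomers) at 4 °C. Shake while warming to room temperature over eight hours, then overnight, watching for oily droplets and checking that the enzyme stays active. Keep the lightest coat that survives magnesium-free buffer, raising dose or time if needed. TEOS may not block opening in every system, so test your current blend alongside, with and without glutathione, followed by three hours in EDTA.

Check the readout too. Glutathione and DTT suppress peroxidase colour reactions and interfere with BCA, so desalt first and carry a known amount of enzyme through the treatment. Fluorescently labelled enzyme would let you measure both pellet and supernatant. If crystals crumble but protein stays in the pellet, try a 0.5 M NaCl wash.

If no coat both protects and opens, switch to PEG-oligolysine with a disulfide crosslinker such as DTSSP, checking that enzyme activity survives crosslinking.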